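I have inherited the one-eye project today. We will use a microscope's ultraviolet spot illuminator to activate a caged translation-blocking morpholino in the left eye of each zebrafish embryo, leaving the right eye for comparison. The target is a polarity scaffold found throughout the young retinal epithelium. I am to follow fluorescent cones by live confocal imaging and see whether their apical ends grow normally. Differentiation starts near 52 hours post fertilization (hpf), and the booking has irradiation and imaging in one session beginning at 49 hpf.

I need to split that booking. Aiming the light controls where the morpholino is released, but it does nothing to remove scaffold already in the eye. Release, binding and protein decay together can take most of a day. With three hours of lead, or even ten, I could film two matching eyes although the scaffold is essential.

I will subtract 22 hours from onset, irradiate at 30 hpf, and return the fish to darkness until imaging. That is uncomfortably early for retinal layering, but leftover protein will probably support it for a while.

The evidence for this interval is slim, and my optics differ from a whole-embryo lamp. I will first check that my light dose, given at 5 hpf, reproduces the ordinary knockdown. Then I will expose left eyes at 24, 30, 36 and 42 hpf and keep the latest time that clearly affects cones while preserving layers.

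Staining both eyes at 52 hpf will show whether the scaffold has actually gone. I also need cone counts and wholly unirradiated siblings to check for leakage.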